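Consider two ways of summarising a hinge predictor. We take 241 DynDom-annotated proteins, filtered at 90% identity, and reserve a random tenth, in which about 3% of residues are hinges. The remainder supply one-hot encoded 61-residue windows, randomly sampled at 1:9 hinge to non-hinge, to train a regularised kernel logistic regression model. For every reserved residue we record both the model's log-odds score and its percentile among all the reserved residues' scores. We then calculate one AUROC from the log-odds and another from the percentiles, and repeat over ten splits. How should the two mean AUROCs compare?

AUROC is the probability that a randomly chosen hinge residue scores higher than a randomly chosen non-hinge residue, with ties counted as half. It therefore depends only on the ordering of the scores. Converting log-odds to percentiles among all the reserved residues preserves that ordering: higher scores get higher percentiles, and tied scores stay tied.

Could training at 10% hinges, when the reserved set has about 3%, affect the comparison? It will make the predicted probabilities too high, mainly by adding a roughly constant amount to the log-odds, which leaves the ranks alone. The sampling may also change the fitted weights somewhat, but both summaries come from the same fitted model, so any change in ranking appears equally in both. To separate the two AUROCs, something would have to reorder residues between scoring and taking percentiles, and nothing here does.

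Each split thus produces the same ROC curve by either route. The two AUROCs match in all ten splits, and their means are identical.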